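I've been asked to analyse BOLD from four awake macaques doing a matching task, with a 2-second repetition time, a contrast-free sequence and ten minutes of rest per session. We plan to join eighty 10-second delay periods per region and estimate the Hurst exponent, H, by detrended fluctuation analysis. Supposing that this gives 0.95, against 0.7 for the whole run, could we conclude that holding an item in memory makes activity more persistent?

One of those numbers would come from a series that I assembled, and the other from a series as it was recorded. A statistic describing how values relate across time can respond to the assembly itself, since cutting changes which moments are neighbours and which timescales can be fitted.

In human task BOLD, joining short, phase-locked pieces generally raises H, to about the level of similarly cut rest. The cause is unsettled, though it may involve disturbing the trial rhythm that flattens the whole-run slope. My delay periods are just such pieces. I can only suspect the same in macaques, but a rise of 0.25 is about what splicing alone can produce in people. I might be crediting memory with my own editing.

So that result wouldn't support the conclusion. The spliced exponent needs a comparison that has been processed similarly. I'll join eighty 10-second pieces from another trial phase, and build a reference of equal total length from rest, pooled across sessions, cut to 10 seconds and shuffled. I'll fit all three over one range of small scales that is straight in each, and refit the intact run there to see how much the range contributes. If every spliced series sits well above the intact run, processing becomes the likely explanation. Any claim about the delay will rest on differences among the spliced series, region by region.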